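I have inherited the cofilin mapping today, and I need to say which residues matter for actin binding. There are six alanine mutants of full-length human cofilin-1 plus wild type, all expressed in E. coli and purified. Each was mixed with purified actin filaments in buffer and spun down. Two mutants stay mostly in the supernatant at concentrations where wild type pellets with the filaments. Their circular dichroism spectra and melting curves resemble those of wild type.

Cofilin is inhibited by phosphorylation at S3. In mammalian cells, a substitution elsewhere might raise that phosphorylation and block binding indirectly, so there I would measure it and retest each mutant with S3A. These proteins came from bacteria, though, and the assay contains no kinase. S3 is unphosphorylated throughout, so double mutants would add nothing.

I will compare bound fractions directly with wild type across a titration. Since folding looks intact, I will report both residues as important for binding and as plausible contacts.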